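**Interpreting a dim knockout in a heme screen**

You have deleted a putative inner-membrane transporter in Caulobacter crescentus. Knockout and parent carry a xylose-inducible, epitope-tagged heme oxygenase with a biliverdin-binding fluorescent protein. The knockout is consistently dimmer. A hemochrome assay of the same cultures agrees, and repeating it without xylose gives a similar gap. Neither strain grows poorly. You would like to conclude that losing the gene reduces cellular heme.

Every one of these checks used cells carrying an enzyme construct that destroys heme. Inducible promoters leak, so the cultures without xylose are not sensor-free. A little oxygenase may shift heme balance differently in knockout and parent without slowing growth. The hemochrome assay would then accurately measure a difference that depends on the construct. The deletion alone could lower heme, leave it unchanged or raise it.

**Procedure**

1. Add the missing control, which is each genotype with empty vector or no plasmid. Grow these in parallel with induced and uninduced sensor strains, using several independent cultures per group. Keep medium, heme supply and harvest time the same.
2. Measure heme chemically in all six groups and normalize to biomass.
3. Calculate R = knockout heme / parent heme for each condition. Only the sensor-free R answers your question.
4. For each sensor condition, calculate log(R with sensor) − log(R without sensor). Obtain a confidence interval from the biological replicates, for example from the genotype-by-condition term in a linear model of log heme. A clear departure from zero means the effect depends on the construct, however well the induced and uninduced ratios match.
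5. Blot uninduced cells for the tagged oxygenase. A band demonstrates leakage, although it does not prove that leakage caused the difference.
6. Confirm the sensor-free result by both pyridine hemochrome and porphyrin fluorescence. Subtract an unheated blank in the latter, because existing protoporphyrin inflates the signal. These assays can point in opposite directions. If they still do, report the result as unresolved.

**What to report**

Until then, say only that the knockout has less heme among sensor-carrying cells. Evidence for outright reversal is limited, and there is no known frequency or correction factor, so your species needs its own comparison. The sensor remains useful for finding candidates.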